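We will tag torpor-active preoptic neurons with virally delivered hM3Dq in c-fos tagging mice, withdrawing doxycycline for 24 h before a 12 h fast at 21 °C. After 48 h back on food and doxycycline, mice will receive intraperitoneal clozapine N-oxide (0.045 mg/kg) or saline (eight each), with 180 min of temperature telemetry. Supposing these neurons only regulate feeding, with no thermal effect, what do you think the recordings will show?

Let's ask what could separate the temperature traces if the tagged neurons have no thermal effect. The obvious candidate is clozapine N-oxide, because some converts to clozapine, which can sedate and cool mice through their own receptors. But we are giving 0.045 mg/kg, roughly a microgram per mouse. That is about 20 to 200 times below the common doses of 1 to 10 mg/kg, and only a fraction becomes clozapine. Appreciable cooling generally needs clozapine itself at around the milligram per kilogram level, so we are far short of an effect resembling torpor.

Next we have everything the mice went through beforehand. Fasting at 21 °C promotes torpor, but 48 h of refeeding should restore normal temperature regulation. Doxycycline can affect gut flora and palatability, and viral injection can irritate preoptic tissue, but both groups share those exposures. Restoring doxycycline stops new tagging without promptly removing receptor already made, so we should still be able to activate the neurons.

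Then there is the injection itself. Handling and a needle usually warm a mouse by roughly 0.5 to 1.5 °C, fading over 30 to 60 minutes, and this will happen in both groups. If activation changes eating, the associated movement and digestion could shift temperature by a few tenths of a degree. That is small beside the fall of several degrees or more in torpor, and three hours of reduced eating is unlikely to send a refed mouse into it.

So we should see largely overlapping recordings: a brief rise after injection, followed by a return to the normal range of about 36 to 38 °C, depending on time of day, for the rest of the 180 minutes. Food intake may differ, but we expect no sustained hypothermia in either group.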